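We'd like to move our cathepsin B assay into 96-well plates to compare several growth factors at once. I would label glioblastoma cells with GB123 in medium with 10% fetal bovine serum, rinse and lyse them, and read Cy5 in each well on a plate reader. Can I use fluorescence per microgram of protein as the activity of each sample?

Run those lysates on SDS-PAGE and measure the cathepsin B band itself. On gels, serum-grown glioblastoma cells labeled with GB123 show a strong band around 66 kDa, seemingly albumin, which the warhead-free control GB125 produces too. Its share of a well's signal is unknown, but a plate reader cannot separate it, or cathepsin L, from your enzyme.

Load GB125-labeled samples alongside and discount bands that are bright with both compounds. Quenched GB119 reduces this background but detects little or no cathepsin B in cultured cells, so compare your growth factors using GB123 and the gel.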